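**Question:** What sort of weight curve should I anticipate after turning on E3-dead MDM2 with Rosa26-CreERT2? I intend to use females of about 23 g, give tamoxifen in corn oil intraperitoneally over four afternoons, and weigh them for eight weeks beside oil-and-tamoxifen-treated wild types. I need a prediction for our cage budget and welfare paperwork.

**Best answer:** Part of that curve will reflect how you induce, because the allele primes a damage response while the dosing is still going on. A primed system can turn a minor irritation into major injury, leaving unprimed comparators untouched.

With p53 rising, injections into the belly are probably that irritation for the intestine. Be prepared for diarrhea and steep weight loss to humane endpoints in mutants only. It would look convincingly like a lethal genotype, and you would lose most of your eight weeks.

Given subcutaneously, the same tamoxifen can produce similar recombination with essentially normal weight and gut histology. Put that route in the paperwork instead: 3 mg the first afternoon, then 2 mg on each of the following three. Since this forecast rests on small numbers, try a few mutants and Cre-positive wild types first, weighing daily and confirming that the allele has switched.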